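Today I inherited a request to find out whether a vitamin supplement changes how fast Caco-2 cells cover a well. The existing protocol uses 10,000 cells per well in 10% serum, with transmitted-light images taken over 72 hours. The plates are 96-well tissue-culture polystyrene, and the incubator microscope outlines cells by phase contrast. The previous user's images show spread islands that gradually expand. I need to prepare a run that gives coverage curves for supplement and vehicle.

The usual approach is to seed lightly without a coating and let serum proteins support attachment. Its flaw appears on gold nanocup sensors, which respond only to material very near the metal. There, loose adhesion and low numbers weaken the readout, and I would start with a washed coat of 100 µg/mL polyethyleneimine and 20,000 cells. Even that has mixed support across labs, so I would check it against bare gold.

But my plates are treated polystyrene, and my measurement is phase contrast. The microscope sees a cell's outline without needing its underside to lie within a shallow sensing layer. The old images also show that the cells spread well. I have no near-surface signal to rescue, and extra cells would use up the empty space in which I want to watch growth. I'll keep the protocol.

1. I'll prepare a well-dispersed suspension and count viable cells, so that clumps don't distort the starting coverage.
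2. I'll seed 10,000 cells in 100 µL per uncoated well, with supplement or matching vehicle, and distribute replicates of both across the plate.
3. I'll fill the outer wells with sterile buffer to limit evaporation and let the cells settle evenly.
4. I'll image the same fields at regular intervals for 72 hours, keeping the optical settings fixed.
5. I'll apply one segmentation rule to both groups and inspect its outlines on early, middle and late frames.
6. I'll calculate percentage coverage as 100 × cell-covered area ÷ imaged area, averaging the fields within each well.
7. I'll compare the curves and repeat the run with independent cultures.

My report will describe the result as coverage, since area reflects both spreading and division and cannot tell me whether tight junctions have formed.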